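Two negative confirmation tests ought to settle it, a water analyst would think. But I read that some Legionella pneumophila both grow without the supposedly essential cysteine and fail to react with antibody-coated beads. The reason is unknown, and it takes PCR or mass spectrometry to recognize them.

Fly geneticists can be similarly misled after excising a transposon. They keep lines whose PCR products reveal deletions, yet a line with a normal band can lack detectable protein, possibly owing to a small, remote lesion. Each screen recognizes only the expected kind of positive, so its survivors reinforce the expectation.

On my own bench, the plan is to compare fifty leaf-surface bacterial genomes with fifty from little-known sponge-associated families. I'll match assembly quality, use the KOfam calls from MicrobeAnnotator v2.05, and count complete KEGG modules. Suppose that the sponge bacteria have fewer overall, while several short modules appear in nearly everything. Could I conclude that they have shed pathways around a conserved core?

Score thresholds also favor the expected kind of positive, at the expense of outliers. Divergent sponge proteins would be my unreactive isolates or normal-band mutants, and the apparent shedding could be mere failure to recognize them.

The shared modules need another explanation, which neither parallel supplies. This version takes any hit to a thresholdless profile, and one false call can complete a short module. So I couldn't yet claim either the losses or the core.

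I'll delete all orthologs lacking numeric thresholds in my KOfam release. From unfiltered results, I'll rescue an unannotated protein only when its hits reaching half the threshold, at e-values of 1e-5 or better, all name the same ortholog. Then I'll recount, and trace any still-ubiquitous short modules to their supporting alignments.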